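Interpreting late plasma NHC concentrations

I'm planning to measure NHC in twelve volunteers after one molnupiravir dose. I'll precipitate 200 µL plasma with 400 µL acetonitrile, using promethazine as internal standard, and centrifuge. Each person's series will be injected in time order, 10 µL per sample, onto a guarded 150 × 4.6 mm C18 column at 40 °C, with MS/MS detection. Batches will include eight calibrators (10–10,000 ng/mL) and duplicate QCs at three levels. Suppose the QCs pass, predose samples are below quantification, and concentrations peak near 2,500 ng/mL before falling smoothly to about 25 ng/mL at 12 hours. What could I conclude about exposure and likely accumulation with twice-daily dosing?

Let's follow an NHC molecule through the measurement, because our conclusion leans on that 25 ng/mL reading. Could it linger in the injector and appear in a later run? One percent carryover from the peak would give 25 ng/mL, but in time order the 12-hour sample follows another low sample. If that one held roughly 100 ng/mL, we'd need about 25% carryover to create the reading. NHC is very polar and barely sticks to C18, so that is implausible. Promethazine is stickier, but it enters every sample equally, so a small residue changes little. A blank after the top calibrator will confirm both.

Before injection, our molecule waits in blood and plasma, where cells can take it up and it can degrade. Prompt cold separation and freezing deal with that, and nothing here suggests a delay. Even if we had lost half of the late sample's NHC, its true concentration would be only 2% of the measured peak.

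Now we follow it in the volunteer. Assuming a peak at around 1.5 hours, a hundredfold fall by 12 hours is between six and seven halvings, or roughly 1.6 hours each. A slower terminal phase could follow, but little drug remains to enter it. Even with a 12-hour half-life from that point, repeated dosing would raise the trough only to about 50 ng/mL and the peak by about 2%.

We can therefore conclude that exposure is substantial but brief, with a peak near 2,500 ng/mL and a credible 12-hour concentration of about 25 ng/mL, above our quantification limit. We calculate each person's 0–12-hour AUC from the full curve. With unchanged kinetics, twice-daily dosing should cause negligible plasma accumulation, probably a few percent or less in AUC. The active triphosphate inside cells has its own kinetics, which these data do not measure.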